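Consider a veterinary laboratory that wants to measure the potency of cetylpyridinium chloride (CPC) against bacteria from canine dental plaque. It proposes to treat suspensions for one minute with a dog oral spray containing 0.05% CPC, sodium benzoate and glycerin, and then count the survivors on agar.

The spray may understate its active, because excipients can interfere with killing. Benzoate impairs CPC against SARS-CoV-2 in vitro, though the same is not established for plaque bacteria. Begin by assaying 0.05% CPC alone. Check for interference by restoring benzoate and glycerin in separate tubes, each at its concentration in the spray, with pH, organic load and exposure time held constant. An ingredient that leaves more survivors than plain CPC does is an antagonist. Take the potency from the tube containing only CPC.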